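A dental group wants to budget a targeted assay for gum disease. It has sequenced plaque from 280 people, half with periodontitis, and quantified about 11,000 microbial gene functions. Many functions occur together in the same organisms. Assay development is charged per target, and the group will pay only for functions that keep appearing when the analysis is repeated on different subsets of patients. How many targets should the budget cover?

Functions carried together have correlated abundances, so a tree can use any of several to make much the same division. Credit therefore shifts with the seed and patients sampled, while accuracy barely moves.

Suppose a function clears the cutoff with probability q. Treating ten splits as independent for illustration, it survives all with probability q¹⁰, only about a third when q = 0.9. The budget thus depends heavily on ranking stability.

Averaging reduces forest noise, so fit 20 forests per training split, varying seeds and validation subsets. Average their normalized Gini importances, the summed sample-weighted decreases in 2p(1−p), where p is a node's case fraction. Preferring Gini is empirical: SHAP tends to leave smaller, sometimes empty intersections. Reports conflict, so compare both on matching splits.

Keep functions above the descending curve's knee, its farthest point below the endpoint chord. Refit for up to five rounds, intersecting the ten lists each time.

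Redundancy also lets easily separated groups lose informative functions without losing AUC. If the best round's intersection is tiny, inspect earlier ones before counting targets, and confirm them in independent patients.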